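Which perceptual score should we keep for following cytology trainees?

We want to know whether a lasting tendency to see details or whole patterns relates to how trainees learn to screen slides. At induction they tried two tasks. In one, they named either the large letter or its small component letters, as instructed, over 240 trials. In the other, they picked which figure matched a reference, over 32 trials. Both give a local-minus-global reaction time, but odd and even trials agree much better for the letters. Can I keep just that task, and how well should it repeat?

Best answer: I would provisionally keep matching. Agreement within a sitting can rank these tasks in the opposite order to agreement between sittings. Approximately,

retest r = stability × √(R₁ × R₂).

Each session's reliability is R = 2h/(1+h), where h is its split-half correlation. Stability is the correlation between error-free scores across sessions.

Stability differs greatly by task. With an instructed level it is only about 0.3-0.5, probably because temporary states affect odd and even trials alike. More trials cannot remove that. Undirected matching appears much more stable, even when scored by reaction time. Its weak split-half also makes a poor ceiling, corrected or not, because halving 32 trials leaves at most eight per median, and the correlation is imprecise in a modest sample.

1. Forecast from the design. Expect retest around 0.3-0.4 for the letters and, tentatively, 0.6-0.7 for matching.
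2. Interleave about 32 free-choice trials, where one option matches globally and another locally, with 32 trials having one correct match. Average the free choices, coding global as +1 and local as −1. For single matches, subtract median correct global time from median correct local time. Skip accuracy differences and free-choice times, which repeat poorly at this length.
3. Check letter accuracy in every level-by-congruence cell. A trainee below 0.6 may be answering the wrong level.
4. Run both tasks twice, about a week apart. Bootstrap trainees for intervals on split-half and retest correlations, and calculate stability as r/√(R₁ × R₂). High split-half with low retest suggests state effects. If retest equals or exceeds a low split-half, add trials before discarding the score.
5. Correlate the scores within one session. Expect matching time to track preference well and letter bias hardly at all, so the tasks cannot substitute for each other.

Evidence for matching reaction time is thin and limited to young adults tested online, with brief references and interleaved free choices. Step 4 will show whether it carries over to your trainees.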